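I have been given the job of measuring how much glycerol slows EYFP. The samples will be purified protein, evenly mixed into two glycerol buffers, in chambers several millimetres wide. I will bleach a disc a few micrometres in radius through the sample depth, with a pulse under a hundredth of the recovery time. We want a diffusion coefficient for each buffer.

Would a single coefficient mislead me? It can in nuclei, where boundaries and movement during bleaching matter, and where I'd check for the slow pool that only some labs detect. But this is pure protein in a large, uniform solution, bleached almost instantly compared with its recovery. The ordinary formula's assumptions hold.

I'll normalise each curve, read off its half-time, and use the uniform-disc relation D = 0.224w²/t½, where w is the bleach radius. Then I'll average the replicates and hand over one coefficient per buffer.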